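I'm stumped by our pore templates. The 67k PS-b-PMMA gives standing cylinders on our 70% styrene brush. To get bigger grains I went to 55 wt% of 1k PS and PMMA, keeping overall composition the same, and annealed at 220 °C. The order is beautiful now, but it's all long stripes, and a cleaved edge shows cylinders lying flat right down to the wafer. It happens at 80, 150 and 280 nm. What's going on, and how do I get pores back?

Most likely your brush is neutral for the neat diblock but not for the blend. With 55 wt% of 1k chains on 70% styrene, I'd expect lying cylinders even at the same overall composition. The probable reason is that chain ends favour a hard wall, so short chains gather at the substrate. Lying cylinders let the PS matrix and its oligomer cover the PS-rich brush, offsetting the cost of keeping PMMA away. Short chains also speed up ordering, so a slight preference can flatten the whole film. Seeing it down to the wafer at three thicknesses makes thickness an unlikely cure.

I'd work through the causes in this order:

- The brush no longer matches. Try the 80 nm blend on brushes spanning about 55 to 80% styrene in 5% steps. Start at the low end, since less styrene should weaken the preference for PS, though there's no guarantee that any will work at this loading. Mixing two brush polymers is a handy way to get intermediate values.
- The free surface favours PS, and the faster blend now has time to follow it. Try 30 seconds, 2 minutes and 5 minutes at 220 °C, plus a brief anneal at 235 °C under nitrogen, since heat generally reduces that preference. If dots turn into stripes with time, stop early and quench on a metal block.
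- The oligomers are evaporating. Chains of 1k can leave at 220 °C, especially under vacuum, and unequal loss shifts the composition. Measure thickness before and after annealing. If it drops by more than a few percent, shorten the anneal or move to roughly 3k homopolymers, and don't go hotter.

The quickest route back to pores is a series with 0, 20, 30 and 40 wt% additive on your present brush, at 80 nm, annealed together for 5 minutes. Take the highest loading that stands up, though expect little gain in grain size at about 20 wt% or below. If even the neat control lies down, remake the brush. Should no blend work, return to the neat diblock and anneal longer at 230 to 240 °C without oxygen.

Before committing a batch, remove the PMMA with UV and acetic acid and check another cleaved edge, because dots on top can hide lying cylinders underneath, or be spheres if the blend has drifted PS-rich.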